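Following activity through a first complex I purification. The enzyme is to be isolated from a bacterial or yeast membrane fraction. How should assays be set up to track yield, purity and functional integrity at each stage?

Run two activity assays and a detergent-compatible protein assay, such as BCA, at every stage. Record volumes and keep samples of everything, including pellets and flow-throughs.

For yield, measure NADH:hexaammineruthenium (HAR) activity with about 100 µM NADH and 2 mM HAR at pH 7.5 and 30 °C. Follow initial rates at 340 nm (6.22 per mM per cm), subtracting an enzyme-free blank. This needs only the flavin site, so it is largely unaffected by lipid loss. Ferricyanide at 1 mM is a good substitute. If using yeast, choose one such as Yarrowia, since Saccharomyces lacks complex I.

For integrity, measure NADH oxidation with 60 to 100 µM decylubiquinone, with and without 2 µM piericidin A, which inhibits bacterial enzymes more reliably than rotenone. Block downstream oxidases in membranes with cyanide. Preincubate solubilised samples with phospholipid, using about 0.5 mg/mL asolectin in the assay, because delipidated enzyme can look dead.

If your organism has an alternative NADH dehydrogenase (NDH2), use deamino-NADH, which NDH2 barely oxidises, in both assays at every stage. Yarrowia NDH2 can persist in variable amounts through nickel affinity and size exclusion, adding piericidin-insensitive activity with NADH.

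For purity, follow HAR units per milligram alongside SDS-PAGE, where an extra band near 60 kDa in Yarrowia may be NDH2, then check for a symmetrical size exclusion peak.

Tabulate total units, recovery, specific activity and the ratio of inhibitor-sensitive quinone activity to HAR activity. A fall in that ratio that lipid cannot rescue identifies the damaging step. Demonstrating proton pumping requires reconstitution into liposomes, which can wait for the final preparation.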